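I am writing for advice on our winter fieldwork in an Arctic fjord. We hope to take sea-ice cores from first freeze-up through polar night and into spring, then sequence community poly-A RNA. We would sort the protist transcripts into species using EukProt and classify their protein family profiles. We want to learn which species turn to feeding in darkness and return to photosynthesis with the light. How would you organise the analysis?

I would organise it around whether each winter change appears under two references. Among North Sea dinoflagellates, the binning database alone can decide whether a seasonal switch is predicted. Ice communities may or may not behave that way, and a result that matches your expectations about darkness would be easy to accept untested.

First, list your key species and obtain a second database that includes them, perhaps PhyloDB supplemented with polar transcriptomes.

Second, run the same assembly through both, with the same identity threshold and classifier. Compare calls core by core wherever both bins can be classified. A winter bin too sparse to classify is missing data.

Third, follow summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression through the season for each bin. Note any conflict with the calls or the organism's biology, without treating these database-dependent sums as a tiebreaker.

A weak polar reference could conceal a true change, so describe disagreements as unresolved and show both outputs. Reserve your list of predicted winter feeders for species that switch in both runs with matching pathway evidence.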